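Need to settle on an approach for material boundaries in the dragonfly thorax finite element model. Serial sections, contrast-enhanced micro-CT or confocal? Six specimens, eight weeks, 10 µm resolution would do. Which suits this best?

Contrast-enhanced micro-CT suits this best, because it gives undistorted, aligned 3D geometry quickly enough to leave most of your eight weeks for segmentation.

Fix the thoraces, stain in 1% iodine in ethanol for one to three days, and scan in ethanol at 3 to 5 µm voxels to resolve 10 µm features. Pilot one specimen first to check penetration and shrinkage.

CT separates cuticle from muscle, but won't reliably distinguish resilin from stiff cuticle, so keep one specimen unstained for confocal autofluorescence of the wing hinges. Chitinous cuticle can also fluoresce blue at 405 nm, so check boundaries under wide-field UV. If thick parts stay ambiguous, try Acridine Orange, which marks froghopper and planthopper resilin but needs validating in dragonflies. Confocal can't penetrate a whole thorax, and serial sections are slow and distort, making them worthwhile only for small regions where cuticle layering matters.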